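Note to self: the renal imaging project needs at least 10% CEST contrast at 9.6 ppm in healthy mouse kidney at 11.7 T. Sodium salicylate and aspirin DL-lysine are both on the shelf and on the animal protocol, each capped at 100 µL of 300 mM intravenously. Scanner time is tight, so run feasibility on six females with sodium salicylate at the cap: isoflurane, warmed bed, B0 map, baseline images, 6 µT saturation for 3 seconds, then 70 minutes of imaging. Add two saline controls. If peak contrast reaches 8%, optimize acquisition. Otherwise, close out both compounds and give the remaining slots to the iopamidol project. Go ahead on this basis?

The 9.6 ppm signal comes from salicylate's hydrogen-bonded phenolic proton. At 11.7 T it lies well clear of water, and 6 µT for three seconds is reasonable saturation. The B0 map, baseline images and saline animals cover field error and drift, while 70 minutes should capture renal delivery. I have no quarrel with the acquisition.

The stopping rule is harder to justify. Aspirin has that phenol acetylated and must be hydrolyzed to give the signal, so it is tempting to treat an equimolar dose of salicylate as its upper limit. That holds in a tube, where the concentration is whatever I put in. In a kidney, contrast depends on how much reaches the tissue and tubular fluid, when it arrives, and the local pH. The cap fixes only the amount injected, 30 µmol.

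These two injections need not behave alike. Aspirin differs from salicylate in protein binding and distribution before hydrolysis, and it comes with a substantial lysine load in place of sodium, which could alter tubular handling and urine pH. Salicylate reabsorption is very sensitive to that pH, and proton exchange also depends on it. At roughly 240 mg/kg of sodium salicylate in a 20 g mouse, binding and transport may be saturating as well. Rapid hydrolysis could make the two curves similar, but it also means the acetyl group is no reason to expect a weak signal. I cannot tell which will give the higher renal peak, so a poor salicylate result would risk closing out a compound that works.

Testing both need not cost more scanner time, since both are already approved and on the shelf. Three animals each will give rougher estimates, but should distinguish a few percent from something near the target, which is what this decision needs.

I'll keep the eight slots and the imaging protocol, with three mice on sodium salicylate, three on freshly dissolved aspirin DL-lysine, both at the cap, and two on saline. If either reaches 8%, I'll optimize the better one. The remaining slots go to iopamidol only if both fall short.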